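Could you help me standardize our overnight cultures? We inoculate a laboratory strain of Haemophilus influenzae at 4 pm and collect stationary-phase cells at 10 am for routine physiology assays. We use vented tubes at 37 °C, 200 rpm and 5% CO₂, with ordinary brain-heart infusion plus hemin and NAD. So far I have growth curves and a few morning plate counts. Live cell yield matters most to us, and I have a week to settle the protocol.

Spend the week on starting pH, and go well above neutral. Standard broth supports quick growth, but the cells acidify it long before you collect them. They grow well from pH 9.0 too, and that should leave about four times more alive at 10 am than pH 7.5 does. Neutralized acid is the likely explanation. The evidence is limited, so confirm it with your strain.

On Monday, autoclave and cool the broth, set portions to 7.5, 8.5 and 9.0 using 1 M NaOH, and filter them. At 4 pm, add hemin to 10 µg/ml and NAD to 2 µg/ml, verify the pH on aliquots, and inoculate equally. Supplementing earlier would let the alkali degrade your NAD.

On Tuesday at 10 am, record the final pH and plate serial dilutions. Start fresh repeats that afternoon and on Wednesday.

On Friday, multiply colonies by dilution factor, divide by ml plated, and adopt the highest average. Do not rank by optical density, which includes dead cells. Check that your assays tolerate the change, and exclude any ornithine-supplemented cultures, which can become lethally alkaline by themselves.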